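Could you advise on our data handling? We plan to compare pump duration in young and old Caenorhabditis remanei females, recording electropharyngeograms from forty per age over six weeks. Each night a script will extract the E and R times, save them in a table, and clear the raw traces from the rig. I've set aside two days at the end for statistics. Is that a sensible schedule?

Your table will preserve a milestone within each pump as though it were the finish. Whenever a record is cut short like that, differences in the final phase disappear, and no later statistics can recover them.

In C. elegans, the R spike reports corpus repolarization, and the terminal bulb ends its contraction later, at a small spike called r. A drug such as nemadipine-A can lengthen paced wild-type pumps with little sign in E-to-R. Labs have had mixed results, and I can only suspect a similar blind spot for ageing in your species. But if old bulbs are slow to finish, you would underestimate the age difference or miss it, having erased the evidence.

Keep every raw trace, and spend the first week checking both ages. With files coded, search between each R and the next pump for a small recurring deflection of R's polarity. Film some grinders too, timing movement onset to maximal displacement, which should track E-to-r if you have the right spike. Record how often r is scorable at each age, because unequal visibility could bias the comparison. Then use the pilot's scoring speed to book weekly sessions for hand-marking or video, so that your two days of statistics begin with a full pump duration for each animal.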